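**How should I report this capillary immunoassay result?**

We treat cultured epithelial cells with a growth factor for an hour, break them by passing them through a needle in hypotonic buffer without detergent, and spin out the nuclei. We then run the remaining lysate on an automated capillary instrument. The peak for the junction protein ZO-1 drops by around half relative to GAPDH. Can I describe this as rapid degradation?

**Best answer**

You can't yet, because your nuclear spin also fractionates junctions and membranes. If treatment makes more ZO-1 sediment, its peak can halve with nothing degraded, and GAPDH won't reveal that.

Lyse matched cells directly in instrument-compatible SDS buffer and measure them without clearing. Then repeat your needle preparation, resuspend the pellet to the same volume as the supernatant, denature both, and run equal volumes. Calculate pellet/(pellet + supernatant) for each condition. If that share increases while the whole-cell signal holds, ZO-1 has redistributed. Pursue degradation only if the whole-cell signal decreases.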